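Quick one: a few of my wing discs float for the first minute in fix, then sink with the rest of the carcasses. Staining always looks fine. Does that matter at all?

No, that doesn't matter. They are most likely held up by surface tension, a tiny air bubble or some attached fat body, and a minute is a small part of a typical 20-minute fix. Since they sink and stain well, carry on as you are.

If one ever stays on the surface, flick the tube or push it under with forceps so that it fixes evenly.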